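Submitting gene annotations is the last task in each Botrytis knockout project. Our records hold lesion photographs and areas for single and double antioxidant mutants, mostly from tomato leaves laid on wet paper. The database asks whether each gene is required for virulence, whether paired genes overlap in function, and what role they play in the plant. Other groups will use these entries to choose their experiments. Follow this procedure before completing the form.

1. Treat negative tomato records as provisional. Detached tomato can conceal much of a detoxification defect, so genes such as AP1 can be wrongly labelled dispensable.

2. Confirm that independent transformants agree and that unstressed germination and growth are normal. General unfitness would invalidate the interpretation.

3. Test every strain simultaneously on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. One host may reveal a single deletion while another distinguishes the double. Use three runs, five plants per host and at least three inoculations per plant and strain.

4. Prepare 100,000 ungerminated conidia/mL, because pregermination increases oxidant tolerance and shrinks the effect.

5. Give bean and tomato 20 µL droplets in Gamborg's B5 with 25 mM glucose. For Arabidopsis, use B5 with 50 mM glucose and 0.3% agar. For N. benthamiana, set spore-bearing water-agar plugs over 10 µL of the bean medium.

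6. At 48–60 hours, subtract droplet area from infected area and divide by the parent's mean for that host and run. Record the fraction forming lesions, since some mutants often fail to establish.

7. Fit strain, host and strain × host, accounting for run and plant. If the interaction is supported, annotate by host, including comparisons of double with single mutants, because pooling would obscure them.

8. Before claiming protection against host oxidants, inoculate wild-type and RBOHD activation-impaired Arabidopsis. Avoid the knockout if possible, as its growth and defence hormones are altered. Calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. This allows for the parent's own gain. R above one supports preferential rescue, which will probably be partial.

9. Restrict every "dispensable" entry to the assays performed. The host ranking rests on limited evidence, and a weaker tomato burst is an untested explanation. Compare attached and detached leaves of one species before crediting species differences, and pilot other cultivars or gene classes afresh.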